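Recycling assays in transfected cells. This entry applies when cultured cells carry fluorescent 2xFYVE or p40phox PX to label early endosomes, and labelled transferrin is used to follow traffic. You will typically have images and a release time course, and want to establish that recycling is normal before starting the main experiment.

Most people first compare release curves and exclude bright cells. Both precautions can miss loss of the pericentriolar compartment, because these probes sequester PI3P and can disperse Rab11a as Vps34 inhibitors do, without slowing release.

1. Include untransfected, tag-only and non-binding controls (2xFYVE double C215S or PX R57Q) to isolate the effect of lipid binding.
2. Load transferrin for 45 minutes and stain Rab11a, Rab5 and γ-tubulin. This matters most, because the defect is one of location.
3. Acquire confocal stacks, since normal clusters sometimes lie under the nucleus.
4. Quantify dispersal as background-corrected Rab11a fractions in juxtanuclear (90 degrees towards the centrosome, half a nuclear diameter deep), subnuclear and peripheral zones.
5. Plot these and transferrin's 3D Manders overlap with each Rab against expression, because no level is known to be safe.
6. Check PI3P dependence in untransfected cells with 3 µM VPS34-IN1 for one hour. Expect EEA1 release and reversible dispersal.

Validate each cell type, as the probe evidence is limited to fibroblasts. When in doubt, omit the probe and stain endogenous EEA1.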